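Dear colleague,

After a night in bafilomycin, a cell's Golgi can stain brightly for a protein that would normally have left for destruction in lysosomes. The drug is meant merely to stop that digestion, but the pump it inhibits also acidifies the Golgi, and departure probably stalls. You could easily conclude that the protein never leaves.

People who deliver DNA nanostructures meet something similar. Their inhibitors of cell entry can also reduce attachment to the surface, though nobody knows why, so the drop in internal signal overstates the block on entry. Both drugs disturb a step that the experimenter was taking for granted. Now to your project.

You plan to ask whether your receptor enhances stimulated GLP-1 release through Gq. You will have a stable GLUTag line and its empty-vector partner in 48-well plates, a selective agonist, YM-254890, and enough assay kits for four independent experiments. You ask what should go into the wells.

You will be judging a pathway by what disappears under its blocker, and losses elsewhere will look just the same. Where those experiments took transport and attachment for granted, yours assumes a steady response to the stimulus. Should YM reduce it, you might declare the enhancement Gq-dependent while it remains wholly intact.

So please don't reach for forskolin/IBMX. In GLUTag cells, YM cuts the secretion it produces, strongly at 3 µM and still at 100 nM. The explanation remains open.

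Use 300 nM PMA, whose response survives YM. Pretreat for 15–30 minutes with the lowest YM dose that nearly abolishes the agonist's calcium signal. In both lines, collect basal, PMA-only and PMA-plus-agonist samples, with and without YM. Once you have seen that PMA alone is unaffected and the enhancement detectable, compare the percentage enhancement between treatments, keeping the raw values beside it.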